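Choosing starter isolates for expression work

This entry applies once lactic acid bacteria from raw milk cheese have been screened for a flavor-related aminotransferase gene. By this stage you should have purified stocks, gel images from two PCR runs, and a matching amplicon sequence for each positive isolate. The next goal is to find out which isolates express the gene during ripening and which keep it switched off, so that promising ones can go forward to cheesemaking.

1. Establish carriage before extracting RNA, because an apparently silent gene may be absent. Trace template gives repeatable bands with correct sequences and can survive five restreaks.
2. Run replicate target and *tuf* qPCRs on equal DNA amounts from early purified cultures. Single-copy *tuf* counts the genomes present.
3. Include a verified carrier, a noncarrier, an extraction blank, and melting curves to set the scale and expose background.
4. Find E = 10^(−1/slope) from Cq versus log10 template, since assays amplify differently. Compute R = E_target^ΔCq_target / E_tuf^ΔCq_tuf, with ΔCq meaning carrier minus isolate.
5. Advance isolates near 1 or above, because a carried gene is about as abundant as the chromosome, or more so. Log values around 0.001 or below as traces. Test individual colonies from intermediate cultures, which may be mixed.
6. Track R for about five passages, since starters must retain the gene.
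7. Genome-sequence representative and unclear isolates, because these thresholds are provisional. Require recognizable flanks and at least roughly chromosomal depth, and search raw reads for missed plasmids.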